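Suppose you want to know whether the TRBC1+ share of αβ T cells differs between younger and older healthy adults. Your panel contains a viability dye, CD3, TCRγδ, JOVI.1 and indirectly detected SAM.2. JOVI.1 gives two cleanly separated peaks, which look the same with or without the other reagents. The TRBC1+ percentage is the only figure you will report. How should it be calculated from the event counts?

Start with N live, single CD3+TCRγδ− cells. Nearly every one carries either TRBC1 or TRBC2, so N is approximately A + B, where A and B are the true numbers of each.

An anti-TRBC2 stain reveals some fraction f of its targets, giving an apparent TRBC2 share of fB/N. This causes trouble when TRBC2 usage is the result, since indirect SAM.2 scores fewer cells than JX1.1. Labs differ on that comparison, so anyone counting TRBC2 should check their reagent on healthy donors. Dividing by single positives would also bring f into the TRBC1 figure, because A/(A + fB) rises as f falls.

Now trace the quantity you need. The numerator A comes from the JOVI.1-positive peak, which is distinct and unaffected by the rest of the panel. The denominator N comes from the αβ gate. A cell that SAM.2 misses stays inside N and outside A, just as it would if detected. Thus f appears in neither term.

Gate the positive peak as usual, and compare the age groups using 100 × A/N for each donor.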